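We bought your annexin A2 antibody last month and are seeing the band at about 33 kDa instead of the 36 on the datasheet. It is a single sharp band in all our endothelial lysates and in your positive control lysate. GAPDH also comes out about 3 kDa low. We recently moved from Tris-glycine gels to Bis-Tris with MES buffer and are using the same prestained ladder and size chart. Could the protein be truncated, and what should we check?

Truncation is very unlikely. The shift almost certainly comes from using the Tris-glycine size chart with your new gels. The dyes on prestained markers make them migrate differently in different buffer systems, so their apparent sizes can change by several kDa. GAPDH is low by the same amount and the positive control matches your samples, both of which point to calibration.

I would check in this order:

1. Find the ladder manufacturer's chart for Bis-Tris gels with MES buffer, which can differ from the MOPS chart, and reassign the bands on your existing image. Annexin A2 and GAPDH should both come out near 36 kDa.
2. If there is no such chart, or an offset remains, run an unstained ladder beside the prestained one and visualize it with Ponceau S after transfer.
3. If you need a direct comparison with the datasheet, run the control lysate and one sample on a Tris-glycine gel.

Clipped annexin A2 does run near 33 kDa, but I would only pursue that if your samples ran below the positive control or developed a second, lower band. Otherwise, you can keep using the antibody and your lysates as they are.

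Because GAPDH and annexin A2 run so close together, use separate fluorescence channels or a loading control such as vinculin when probing the same membrane.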